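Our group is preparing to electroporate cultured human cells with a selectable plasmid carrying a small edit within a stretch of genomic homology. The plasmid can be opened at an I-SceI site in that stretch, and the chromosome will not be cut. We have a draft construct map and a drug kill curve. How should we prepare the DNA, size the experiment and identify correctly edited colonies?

Resistant colony counts reflect both whether DNA survives delivery and whether it then integrates. Free ends promote integration, yet in electroporated fibrosarcoma cells, cutting beforehand can cost about two thirds of the colonies and leave no targeted clones. Degradation may explain this, but that is unproven. Start by having the cells cut the donor.

1. Position the I-SceI site about 1 kb from the edit, with homology on both sides. Edits within a few hundred bases are often lost, although the best spacing is uncertain.

2. Electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. A few micrograms of I-SceI messenger RNA can substitute and avoids expression plasmid integration.

3. Pilot this beside pre-cut donor and uncut donor without nuclease. Match total DNA with empty vector, since carrier effects could explain part of the advantage.

4. Select at several densities, and plate about 500 cells per condition without drug to measure plating efficiency. Integration frequency equals resistant colonies / (cells plated × plating efficiency).

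5. Calculate dishes as desired colonies / (integration frequency × viable cells per dish). Provisionally assume one colony per thousand viable cells, and allow three times as many cells for pre-cut donor. For edited clones, also divide by the targeted fraction, on the order of one in a thousand with intracellular cutting, and by the fraction retaining the edit.

6. Amplify both junctions, because a donor can copy one flank and integrate elsewhere. Confirm loss of the unmodified product if the target is single-copy, and sequence the edit. Targeting creates a duplication, so counterselect for backbone loss and sequence again.

This guidance rests on one line, locus and protocol. Linearization often helps elsewhere, so let your pilot decide. These estimates do not apply if you cut the chromosome.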